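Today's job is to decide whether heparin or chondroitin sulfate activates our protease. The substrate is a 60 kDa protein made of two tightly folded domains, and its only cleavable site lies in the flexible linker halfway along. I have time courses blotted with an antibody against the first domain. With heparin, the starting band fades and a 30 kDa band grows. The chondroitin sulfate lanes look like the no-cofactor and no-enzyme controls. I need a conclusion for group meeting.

Could cleaved protein be hiding in the unchanged band? That happens when a protease trims a short piece from a tail, leaving a product with nearly the same mobility and the same epitope. Here the only site is in the middle, so every cut halves the protein and moves the signal well down the blot. The western is a suitable readout. I will quantify the bands within the linear range, normalize to time zero, and report that heparin activates while chondroitin sulfate gives no detectable activation under these conditions.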